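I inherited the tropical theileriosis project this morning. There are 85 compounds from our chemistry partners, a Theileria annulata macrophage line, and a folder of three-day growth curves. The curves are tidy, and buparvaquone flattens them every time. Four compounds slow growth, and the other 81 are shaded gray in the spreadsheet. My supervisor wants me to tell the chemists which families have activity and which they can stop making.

I should stain and count the parasites under all 85 treatments before advising anyone to drop a family. These curves describe macrophages. A compound could strip out roughly as much parasite as buparvaquone does and still be shaded gray, because the cells can keep their usual pace for days. Perhaps the leftover parasite is enough to drive them, though nobody has proved that.

The tidy controls tempt me, but they say nothing about compounds that work differently from buparvaquone. Imaging just the four would carry the same blind spot forward. Today I will relabel the gray rows "host growth unaffected; parasite not yet assessed."

For the experiment, I will start at 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone on each plate. I need DAPI, an H3K18me1 antibody for parasite nuclei and, ideally, a schizont surface antibody. I will record macrophage numbers and count parasite nuclei in at least 50 cells per condition, on three separate occasions. Percent infected would be quicker, but a cell with a tiny schizont would count the same as one with a large schizont.

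My score will be 1 − (treated nuclei per cell / vehicle nuclei per cell), plotted against macrophage count as a fraction of vehicle. Any reduction more than three vehicle standard deviations out is a hit, with no requirement for slower growth. If macrophage numbers hold, I will call it host-sparing. If they fall too, I will test it on uninfected cells.

Then I will try lower doses and a second infected line, using DAPI or the surface stain to make sure I am seeing parasite loss and not merely a fading histone mark. Soft agar is worth adding, since colony formation can fail while ordinary division continues.

I must not oversell this. Little is known about how common such compounds are, and I may find none. A hit could act through a host pathway, and a lower load in culture would not establish cure or efficacy in cattle.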